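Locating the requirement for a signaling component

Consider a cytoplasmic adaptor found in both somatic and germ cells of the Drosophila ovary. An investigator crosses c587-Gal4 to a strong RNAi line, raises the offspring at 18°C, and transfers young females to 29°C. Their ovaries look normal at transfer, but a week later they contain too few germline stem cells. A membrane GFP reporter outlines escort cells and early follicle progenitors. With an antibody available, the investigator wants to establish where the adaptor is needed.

The candidate cells must include cap cells. It is tempting to exclude them because they lack fluorescence, but the Gal4 activity needed for silencing can be lower than that needed for visible GFP. In addition, c587 is active in most larval somatic precursors, and protein lost then may not be restored. Cool rearing does not guarantee that cap cells are spared.

1. Write down the expected pattern. Escort cells should be strongly depleted, early follicle cells depleted, and cap cells reduced or blank. Germ cells should be unaffected. Retention in the terminal filament is an unverified assumption.

2. Stain knockdown and control ovaries together, using precisely the temperature history that produced the phenotype. Image them with identical settings.

3. Identify cells without relying on Gal4. PZ1444 labels both the compact cap cells beside the terminal filament and the escort cells lying farther back along the germline. Measure GFP-negative cells as well.

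4. Subtract background from every measurement, and divide the knockdown value by the control value for the same cell type. This estimates the fraction remaining while allowing for different starting levels. Use germ cells as the internal reference, since cap cells may have changed.

5. Repeat with independent hairpins, and stain females on the day of transfer. A normal-looking ovary can already be short of protein. Gal80ts can restrict developmental silencing, although it will not block weak activity once adults are warmed.

6. Interpret the phenotype using every depleted population. If cap and escort cells both lose the adaptor, either or both could account for the missing stem cells. Resolve this with another driver or cell-specific rescue, also checked with the antibody.

The cap cell expectation rests on limited qualitative evidence, which does not prove adult driver activity. A weak hairpin or long-lived adaptor may leave these cells unaffected, and step 4 will show whether that has happened.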